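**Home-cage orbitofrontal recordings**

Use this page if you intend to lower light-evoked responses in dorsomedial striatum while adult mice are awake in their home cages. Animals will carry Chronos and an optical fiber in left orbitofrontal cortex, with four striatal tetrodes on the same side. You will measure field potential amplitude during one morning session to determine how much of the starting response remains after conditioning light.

1. Schedule matched sessions in which control mice get test pulses only. Labs differ in their results, and slice protocols transfer to some awake pathways, so judge any protocol against your own controls.
2. Take a 30-minute baseline with 15 ms pulses at 0.2 Hz. Choose a power within 8–30 mW that responds reliably enough to reveal a decrease.
3. Condition at 60 Hz for five minutes. This choice matters most, as it produces strong depression, whereas one session of 5 Hz (15 minutes) or theta-burst (400 pulses, 50 Hz bursts) does little here.
4. Repeat the block after 14 minutes. Depression won't deepen, but a single block isn't established to last beyond that gap.
5. Track responses for 30 further minutes to see whether the decrease holds.
6. Examine evoked cortical spiking before describing it as synaptic, since excitability or opsin responsiveness might have fallen instead.
7. Average tetrodes within mice, which are the independent units, and calculate a confidence interval against controls. Add mice if it is wide, and accept the induction when depression is clear and sustained.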